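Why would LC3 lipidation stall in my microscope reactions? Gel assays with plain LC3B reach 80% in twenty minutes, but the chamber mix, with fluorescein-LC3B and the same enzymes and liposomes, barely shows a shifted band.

My first suspect is the fluorescein-LC3B, followed by the chamber buffer. Test plain and labeled LC3B in both buffers, in tubes at 37 °C for twenty minutes, plus a 1:1 mixture in gel assay buffer. Scan fluorescence before Coomassie staining, since labeling can alter migration.

1. If only labeled protein fails, it is a poor substrate. Check that the construct ends at Gly120, since any extension needs ATG4B cleavage, followed by protease removal. Amine labeling can also impair enzyme recognition, so use a single added N-terminal cysteine instead.

2. If labeled stock also inhibits plain LC3B, suspect carryover, especially maleimide dye attacking the catalytic cysteines of ATG7 and ATG3. Quench with DTT and desalt.

3. If both fail in chamber buffer, restore 1 mM each of ATP, magnesium and DTT, and check the pH. Glucose oxidase scavengers acidify the mix, slowing lipidation and dimming fluorescein.

4. If everything works in tubes, the chamber is probably too cool or adsorbing enzymes. Warm it, passivate with PEG or casein, and match the lipid concentration.

If labeled protein is merely slow, use it at 10 to 20% as a qualitative tracer. If it is dead, dilution won't help, so relabel, ideally with the more photostable Alexa Fluor 488, or use N-terminally tagged GFP-LC3B.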